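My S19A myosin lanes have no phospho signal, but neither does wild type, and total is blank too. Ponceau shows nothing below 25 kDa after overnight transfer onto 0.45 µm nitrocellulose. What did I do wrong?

Your light chain most likely passed through the membrane. At about 20 kDa, it is easily lost from 0.45 µm nitrocellulose overnight, which fits your Ponceau.

Rerun on a 15% gel and transfer onto 0.2 µm PVDF, prewetted in methanol, at 100 V for 45 to 60 minutes in cold buffer with 20% methanol and no SDS. Check with Ponceau before blocking in BSA.

Small proteins can also run off the gel, so confirm that the 10 and 15 kDa markers are there before transfer. A second membrane behind the first will reveal blow-through, while staining the gel afterward shows anything left behind. If Ponceau looks good but total stays weak, fix the next membrane in 0.4% formaldehyde for 30 minutes before blocking to reduce losses during washing.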